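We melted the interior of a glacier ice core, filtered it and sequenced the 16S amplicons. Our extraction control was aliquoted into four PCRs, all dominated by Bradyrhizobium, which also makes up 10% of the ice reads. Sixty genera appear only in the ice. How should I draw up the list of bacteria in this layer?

Measure each genus against Bradyrhizobium's 10% in the ice itself. Accept those above 10%, omit those below about a fifth of it, 2%, and label those between as likely only if no control contains them.

Being unique to the ice proves little. Trace reagent DNA supplies around one copy per reaction or fewer, so chance decides which tubes receive it.

For any low-biomass layer without that steady reference contaminant, run replicate PCRs and keep only the genera that repeat and that your controls cannot account for.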